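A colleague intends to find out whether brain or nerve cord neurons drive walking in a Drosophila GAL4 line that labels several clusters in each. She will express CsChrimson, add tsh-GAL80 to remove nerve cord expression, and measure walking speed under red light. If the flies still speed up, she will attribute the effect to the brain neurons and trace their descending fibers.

The plan needs a direct look at the nerve cord, because a few cord neurons still expressing the channel could produce the same behavior. In adult fly brains, cry-GAL80 paired with a particular clock driver clears one CRY-positive cell type while leaving others labeled. That does not show that tsh-GAL80 fails here, but it is good reason to test her combination.

She should dissect about ten brains with attached cords from each genotype, with and without GAL80. Both sets need the same bright, non-stochastic reporter and microscope settings, since random labeling can imitate repression. Using a neuropil counterstain for landmarks, she should list all clusters in the parent line and count labeled cell bodies in each. Cell bodies are the useful measure because descending brain axons will legitimately label the cord. One cleared cluster cannot stand in for the others.

If all cord clusters disappear and the brain cells remain, she can proceed. If any persist, even weakly, she should hold both the fiber map and the behavioral attribution as tentative and repeat them with an independent, narrower brain driver.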